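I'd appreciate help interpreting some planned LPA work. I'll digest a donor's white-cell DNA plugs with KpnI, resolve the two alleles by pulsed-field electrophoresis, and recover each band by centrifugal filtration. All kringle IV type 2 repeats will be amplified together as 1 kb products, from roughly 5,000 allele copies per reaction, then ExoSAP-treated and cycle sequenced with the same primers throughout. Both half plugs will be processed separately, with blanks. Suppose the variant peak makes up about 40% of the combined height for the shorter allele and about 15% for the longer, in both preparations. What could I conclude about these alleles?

Each trace averages over all the repeats in one allele, so the question is whether anything besides their composition could separate 40% from 15%. Random drift during amplification is one candidate, but 5,000 allele copies supply tens of thousands of repeat templates. Sampling error is then well below one percentage point, and even a tenfold loss of usable template would leave it at roughly one point. Cycle sequencing samples far more molecules. Trace noise might add a few points, but your gap is 25 points and appears in both preparations.

Peak heights are also biased, because terminator incorporation depends on the base and its context. Here you are comparing the same substitution in the same 1 kb product with the same primers, so that bias should be shared. It can shift both percentages, but it cancels in the ratio of variant-to-normal odds, which is about 3.8. Array length should matter little to amplification of such short products. It does change the denominator, though, and that does not cancel: 40% of 10 repeats and 15% of 27 repeats are both about four copies.

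Could the longer allele's signal be carryover from the shorter band, which blanks would not reveal? Nearly 40% of its repeat templates would have to come from the wrong allele, in both preparations. That is unlikely with cleanly resolved bands, and modest mixing would only narrow the true difference.

You could conclude that both alleles carry the variant in a subset of their KIV-2 repeats, and that the proportion is substantially higher in the shorter allele, roughly two in five against one in seven. You could not yet say that it carries more variant copies. For that, multiply each fraction by the repeat number estimated from the gel, calibrating with known mixtures if you need close counts. The traces would not show where those copies lie in the array.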